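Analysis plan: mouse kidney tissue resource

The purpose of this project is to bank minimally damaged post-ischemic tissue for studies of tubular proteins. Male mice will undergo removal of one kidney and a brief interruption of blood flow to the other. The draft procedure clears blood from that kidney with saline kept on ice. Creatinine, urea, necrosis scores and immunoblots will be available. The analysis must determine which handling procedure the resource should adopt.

We will not presume that cold saline preserves tissue. In rats, it can cause greater and more persistent injury than 30 minutes of warm, blood-filled ischemia, which is mild. Saline is comparably harmful at 4 and 15 °C, whereas histidine-tryptophan-ketoglutarate (HTK) solution is gentler, most of all at 4 °C. That evidence is sparse, differs among laboratories and may not apply to mice, so we will test it before banking.

A pilot will identify a clamp duration from which mice are recovering by day 3. At that duration, we will compare clamping alone, vessel repair without flushing, and each fluid at each temperature. Shams will provide normal values.

The primary contrast will be day 1 creatinine after cold saline versus clamping alone, tested two-sided. Flushed groups will be modeled with fluid, temperature and their interaction. Day 3–5 necrosis will indicate persistence. Ezrin will be normalized to protein disulfide isomerase, since cold may alter actin and tubulin, and expressed relative to the removed kidney.

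HTK at 4 °C is the provisional flush. We will not claim that it outperforms no flush unless our data show this.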